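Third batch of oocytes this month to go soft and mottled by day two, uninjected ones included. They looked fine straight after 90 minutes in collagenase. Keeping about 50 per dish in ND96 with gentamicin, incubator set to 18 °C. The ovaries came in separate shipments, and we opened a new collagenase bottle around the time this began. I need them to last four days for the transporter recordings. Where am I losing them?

Most likely in the collagenase. Activity varies between lots, and overdigested oocytes can look fine until a day or two later.

1. Shorten the digestion. Check the new bottle's type and activity against the old one. Use about 1 to 2 mg/ml in calcium-free OR2 with gentle rocking, inspect every 10 minutes from 30 minutes, and stop when most oocytes are free, even if some follicle remains. Wash five or six times before returning them to calcium.

2. Reduce crowding, since dying cells spoil their neighbours. Keep 15 to 20 per dish, remove damaged ones twice daily, and change the medium daily. Make fresh, filtered ND96 with 2.5 mM pyruvate and 50 µg/ml gentamicin. Cloudy medium would suggest contamination.

3. Check the actual incubator temperature with a logger overnight, aiming for 16 to 18 °C.

On the next ovary, compare 30, 60 and 90 minute digestions with some manually isolated, undigested oocytes. If survival falls with digestion time, you have your answer. If the undigested ones also die, look at the medium and incubator, then ask the supplier about colony or seasonal problems.

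If even short digestions do damage, change lots or defolliculate by hand. Resting the cells overnight before injection also lets you select the ones likeliest to last.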